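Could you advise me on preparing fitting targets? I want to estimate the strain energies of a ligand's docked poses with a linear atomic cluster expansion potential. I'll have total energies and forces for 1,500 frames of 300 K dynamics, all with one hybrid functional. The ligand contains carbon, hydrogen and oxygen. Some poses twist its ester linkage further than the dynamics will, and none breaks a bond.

Preparing targets means fixing one part of the model before fitting the rest. Any error in that part passes into the adjustable terms, often without spoiling the fit. Electrophysiologists meet this when overstated ion permeabilities give a smooth dye calibration that makes every voltage change look too small.

Your fixed part is the one-body energy, which is all that remains when atoms separate. Setting it from the training mean makes free atoms as stable as the ligand, so the interactions need build no binding well. That is probably why unsampled barriers can become drops, even with all bonds intact. A badly strained pose could look comfortable.

Fix the one-body terms to isolated-atom energies, although centring may give slightly lower test errors. Compute each element in its ground spin state with your training settings, and subtract the sum over atoms from each total. Expect several negative eV per atom. Fit these targets with the forces, without centring or a free intercept, and check an ester scan against direct calculations before ranking poses.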